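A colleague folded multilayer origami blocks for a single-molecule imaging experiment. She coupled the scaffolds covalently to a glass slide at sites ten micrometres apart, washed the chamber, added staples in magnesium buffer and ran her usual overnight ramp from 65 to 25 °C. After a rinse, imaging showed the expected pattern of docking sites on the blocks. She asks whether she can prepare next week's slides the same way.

Origami often finishes folding early in a ramp, and further warm time appears mainly to let finished structures meet and associate. When monomers are folded free in solution, that is a reason to locate the window by light scattering, anneal only there and cool quickly. Her scaffolds, however, are anchored far beyond one another's reach, and unattached ones were washed away. The blocks cannot meet to form multimers, however long they stay warm. Her images support correct folding, so she should keep the overnight ramp and her usual imaging check.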